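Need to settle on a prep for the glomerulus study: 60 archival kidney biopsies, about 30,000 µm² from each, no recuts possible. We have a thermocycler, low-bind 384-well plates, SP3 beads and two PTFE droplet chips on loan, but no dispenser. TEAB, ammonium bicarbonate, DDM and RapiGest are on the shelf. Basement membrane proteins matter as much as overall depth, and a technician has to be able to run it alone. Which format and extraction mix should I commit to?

Commit to the low-bind 384-well plates with 100 mM TEAB, pH 8.5, and 0.1% DDM. Sealed wells are easier for one person to pipette and heat reliably than borrowed chips, and SP3 adds losses at this input.

Collect into inner wells, spin down and confirm the tissue is there. Add 4 µL of mix, seal and heat at 95 °C for 60 minutes under a heated lid. Include 5 mM TCEP and 20 mM chloroacetamide if you can, since collagen IV and laminins are heavily disulfide bonded. Cool, add 1 µL containing 10 ng trypsin/Lys-C, and digest overnight at 37 °C. Acidify and load onto C18 tips.

RapiGest at 0.1% is the alternative if matrix recovery is weak, though it adds acid cleavage and a spin. Skip ammonium bicarbonate, which decomposes readily on heating. If you do try hanging droplets on the chips, start with 13 µL of plain 25 mM TEAB, since DDM can lower identifications in that format. This varies between labs, so check with and without it on spare kidney.

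Before touching the biopsies, have the technician compare both detergents in the plates, in triplicate, on spare kidney of similar age. Switch only if RapiGest clearly improves collagen IV alpha 3 to 5, laminin-521, nidogen and agrin without much loss of depth. Allow hydroxyproline in the search, or you will miss many collagen peptides.

Then run three batches of 20, balanced by diagnosis and block age, each with blanks and reference kidney, so that one failed seal cannot cost you the study.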